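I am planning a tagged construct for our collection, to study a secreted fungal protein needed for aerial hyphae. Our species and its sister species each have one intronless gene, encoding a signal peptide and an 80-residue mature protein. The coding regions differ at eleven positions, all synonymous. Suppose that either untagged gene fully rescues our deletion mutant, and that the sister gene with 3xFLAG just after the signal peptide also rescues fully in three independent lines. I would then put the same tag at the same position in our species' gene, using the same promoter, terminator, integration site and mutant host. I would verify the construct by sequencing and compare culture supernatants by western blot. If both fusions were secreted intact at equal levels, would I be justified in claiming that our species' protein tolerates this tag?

All eleven differences are synonymous, so your two genes encode exactly the same amino acid sequence, signal peptide included. Put the same tag at the same position and they also encode the same fusion. The protein you propose to test is therefore the one that has already rescued your mutant in three independent lines.

Could the DNA differences still matter? Synonymous changes can alter RNA stability or translation rate, and hence the amount of protein made. But both untagged genes rescue fully, so both supply enough in this host, and you would be keeping the promoter, terminator and integration site constant. Neither gene has introns whose splicing could be disturbed, and nothing suggests a cryptic splice site. Codon choice can occasionally affect folding, but the untagged rescues give no hint of that either. Signal cleavage and other processing would act on identical sequences in the same host. An odd interaction between the tag's coding sequence and your gene's RNA is conceivable, although it would be a property of that construct and would say little about the protein's tolerance.

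Consider, then, what the western could change. Equal, intact bands would show that both constructs produce and secrete the fusion, which by itself says nothing about raising aerial hyphae. Unequal bands would send you looking at expression or at the particular transformants, while the existing rescue would still stand. Neither outcome would alter your answer. The functional evidence comes from the rescue, and three independent lines make a lucky suppressor very unlikely.

You are justified in making the claim already, and I would be very confident of it for aerial hypha formation under the conditions you tested. Unless you need your species' exact nucleotide sequence for some other purpose, skip the new construct and the comparison. Put the existing tagged construct in the collection, and record that its coding sequence comes from the sister species and specifies a protein identical to yours.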